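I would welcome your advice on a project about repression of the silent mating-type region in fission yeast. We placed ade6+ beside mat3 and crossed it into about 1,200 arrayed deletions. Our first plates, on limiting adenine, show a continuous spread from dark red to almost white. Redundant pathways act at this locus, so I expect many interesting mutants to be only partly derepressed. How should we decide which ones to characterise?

Replicate the array onto medium lacking adenine and sort growth into four bands: vigorous, moderate, barely above the parent, and parental. Characterise all vigorous and moderate growers, with no colour condition or allowance for pink strains. Pigment serves well for complete derepression, but for partial defects, moderate growth can be around four times richer in known silencing genes than moderate colour. That expectation comes from limited experience with centromeric reporters, so before committing, compare the proportion of known mating-type silencing genes in each growth and colour band.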